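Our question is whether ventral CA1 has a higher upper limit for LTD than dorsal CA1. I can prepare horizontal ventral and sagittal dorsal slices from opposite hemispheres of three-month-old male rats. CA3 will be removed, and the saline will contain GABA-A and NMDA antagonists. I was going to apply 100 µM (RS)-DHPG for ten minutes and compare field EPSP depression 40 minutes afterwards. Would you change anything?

Yes, I would extend the concentration range. Your protocol can show that ventral LTD is larger at 100 µM, but it reaches only about half of either upper limit. Ventral slices are also more sensitive, with an EC50 near 70 µM against 120 µM dorsally, so the comparison mixes sensitivity with capacity.

Run drug-free slices alongside others given 10, 30, 100, 300 or 1,000 µM, and include a dorsal set at 3 mM. Treat each slice once, with DHPG freshly dissolved in saline and the pH checked. Expect the largest responses to be about double those at 100 µM.

At the high end, make sure that fibre volleys are preserved and that LTD is prevented by mGlu1 and mGlu5 antagonists applied together. A failure of either at 1 mM means stepping back to 300 µM and repeating the controls.

Check that each preparation's top two concentrations agree, then fit variable-slope curves and report the EC50s separately. Conclude that the ventral preparation has the higher limit if its fitted maximum reliably exceeds the dorsal one.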